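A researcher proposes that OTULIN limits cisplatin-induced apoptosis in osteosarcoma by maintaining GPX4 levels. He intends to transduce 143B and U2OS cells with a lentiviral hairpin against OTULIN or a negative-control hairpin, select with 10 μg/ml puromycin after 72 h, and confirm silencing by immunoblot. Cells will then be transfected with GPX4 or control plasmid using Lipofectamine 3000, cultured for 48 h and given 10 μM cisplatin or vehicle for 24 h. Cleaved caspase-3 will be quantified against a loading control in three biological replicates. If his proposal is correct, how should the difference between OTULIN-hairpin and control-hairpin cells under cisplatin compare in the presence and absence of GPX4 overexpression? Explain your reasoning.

Your blot responds to the caspase-3 fragment produced during apoptosis, averaged over all the cells you collect. GPX4 is best known for preventing ferroptosis, which does not generally produce that fragment, so it is fair to ask whether the readout fits. It does here, because your proposal concerns apoptosis, cisplatin activates caspase-3, and GPX4 can restrain mitochondrial apoptosis by limiting lipid peroxidation. Ferroptosis would have to remove much of the population first to hide the effect, and nothing given suggests that. Collect the floating cells too, since they carry much of the signal.

Transduction, puromycin and lipofection can also cause caspase cleavage, but your control hairpin and control plasmid share those treatments. They would obscure the comparison only if the vehicle lanes approached the cisplatin lanes, which is unlikely after recovery and would be visible.

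Now suppose OTULIN protected cells independently of GPX4. Extra GPX4 might still lower cleavage in both hairpin groups, shrinking the absolute gap, but the knockdown cells should retain roughly their fold excess. Your design can distinguish this from rescue if you compare ratios as well as differences and keep the bands within the measurable range.

If the proposal is correct, the difference should be large with control plasmid and substantially smaller with GPX4 overexpression in both cell lines. OTULIN knockdown should lower GPX4 and raise cisplatin-induced cleaved caspase-3, while supplying GPX4 downstream should bring those cells towards the level of the corresponding control-hairpin cells. Blot the same lysates for GPX4 to confirm its fall and restoration. The gap need not vanish, because transient transfection misses some cells and the added GPX4 may also be less stable without OTULIN. An undiminished fold difference despite restored GPX4 would count against the proposal.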